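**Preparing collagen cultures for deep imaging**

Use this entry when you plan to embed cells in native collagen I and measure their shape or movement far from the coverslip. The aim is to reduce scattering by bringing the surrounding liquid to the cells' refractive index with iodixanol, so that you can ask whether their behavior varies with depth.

1. Leave iodixanol out of the casting mixture. Even 3% keeps cell-free bovine collagen I liquid through thirty minutes at 37°C, and matching requires about 22% w/v. Assume that other preparations are susceptible.
2. Neutralize on ice at 1x salt, add cells and cast thinly to shorten diffusion. Warm at 37°C for 30–60 minutes, until set.
3. Try soaking a spare in isotonic iodixanol medium, the best prospect for native collagen. Estimate the index as 1.335 + 0.0016 × percent iodixanol, and tune it to 1.37–1.375 by refractometry.
4. Renew the overlay two or three times to offset dilution. Allow approximately one hour for 1 mm or four for 2 mm, and include iodixanol during imaging to prevent washout.
5. Tilt soaked and untreated spares throughout the intended imaging period, because soaking might affect fibrils. Then assess viability and spreading.
6. Reserve covalent crosslinking for jobs requiring iodixanol during setting, since that resin is mostly gelatin. For routine imaging, proceed with soaking once the spare holds equally well and its cells are healthy.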